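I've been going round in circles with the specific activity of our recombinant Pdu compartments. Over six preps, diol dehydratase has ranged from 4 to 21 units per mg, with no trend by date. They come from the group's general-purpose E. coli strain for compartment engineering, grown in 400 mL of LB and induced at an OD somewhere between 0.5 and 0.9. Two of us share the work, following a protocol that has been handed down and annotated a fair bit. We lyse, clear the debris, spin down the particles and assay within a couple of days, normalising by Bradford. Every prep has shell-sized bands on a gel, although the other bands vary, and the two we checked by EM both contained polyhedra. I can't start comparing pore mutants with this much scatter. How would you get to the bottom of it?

My best bet is variable purity. Bradford counts every contaminant, and your other bands vary. Activity loss during storage comes next, followed by differences in induction or technique.

1. Run all six preps on one gel at equal protein, with BSA standards, and divide each recorded activity by its PduC content, blotting if necessary. If the scatter collapses, the cause is purity or loading, and the ratio of PduC to shell protein tells you which.

2. Check the strain's genotype and plasmids. A general-purpose compartment strain might make another shell system whose proteins mix into Pdu shells and could lower activity. Mass spectrometry of the variable and shell-sized bands would test that, and a clean host would fix it. If it carries alpha-carboxysome genes, look for Rubisco in the lysate, since a Pdu prep may leave those particles behind.

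3. Have both of you assay one fresh prep on days zero, one and two to separate operator from storage effects. Use fresh adenosylcobalamin in dim light, consistent potassium levels and initial rates at two dilutions.

4. If the scatter remains unexplained, split one cell pellet and purify independently, tracking total activity through every pellet and supernatant.

Then write one clean protocol, with fresh colonies, induction at OD 0.6, and fixed harvest and assay times. Once three preps agree within about 20%, start the mutants, each alongside wild type. Report activity per PduC and the ratio of intact to broken particle activity, which cancels out purity.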